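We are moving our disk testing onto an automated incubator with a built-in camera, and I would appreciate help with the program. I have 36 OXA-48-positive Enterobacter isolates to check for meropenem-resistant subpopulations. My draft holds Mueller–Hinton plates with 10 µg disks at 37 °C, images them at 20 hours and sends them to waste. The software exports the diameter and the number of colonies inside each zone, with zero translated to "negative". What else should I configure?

The most important change is to keep the plates for a second image. Survivors may not have formed visible colonies by 20 hours, so a camera can miss them just as a person can.

1. Include a susceptible control, and add a disk of 10 µg meropenem plus 5 µg avibactam to each plate.
2. Take susceptibility diameters from the 20-hour image only. Have a zero count export as "undetermined".
3. Route every plate back to incubation and image it at 40 hours. Review the paired images yourself, since sparse colonies are easily overlooked.
4. Require a clear control zone at 40 hours as your check on drug decay. A failure should trigger a repeat.
5. Export "positive", with the time, for confirmed same-species colonies in either image. Reserve "screen-negative" for zones clear in both.
6. Flag colonies found around meropenem but not the combination as possibly dependent on an avibactam-sensitive enzyme.

The best duration is not established, and very rare cells can still escape detection. Check a selection of your calls by population analysis profiling.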